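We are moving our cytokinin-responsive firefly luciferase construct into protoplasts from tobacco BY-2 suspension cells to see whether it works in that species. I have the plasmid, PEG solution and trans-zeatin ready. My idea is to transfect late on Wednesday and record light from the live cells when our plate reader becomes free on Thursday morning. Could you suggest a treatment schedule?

Rebook the reader for the day you transfect. Overnight, luciferase made without hormone can accumulate and obscure most of the induction, even while native genes respond normally.

Start early, and add 200 µM D-luciferin six hours after the last wash. Record an hour of baseline, then give 1 µM trans-zeatin or solvent to at least four wells each and keep recording.

This schedule rests on a single Arabidopsis culture, so pilot 4-, 6- and 8-hour rests alongside overnight in BY-2. Keep whichever best separates hormone from solvent relative to replicate scatter, even if it is dimmer.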